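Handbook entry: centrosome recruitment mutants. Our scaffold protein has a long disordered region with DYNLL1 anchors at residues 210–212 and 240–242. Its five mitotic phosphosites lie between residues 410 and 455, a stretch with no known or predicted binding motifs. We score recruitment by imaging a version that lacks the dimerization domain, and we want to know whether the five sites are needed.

The usual approach changes every site to alanine, which misleads when a site lies in a partner's binding footprint and the substitution itself weakens binding. For DYNLL1, that footprint covers the anchor, at least five residues upstream and a small downstream margin.

1. Compare the positions, because overlap creates the risk. Here every site is over 160 residues beyond the last anchor.
2. Change all five sites in one construct, since none needs protecting.
3. Score recruitment against the parent at matched expression, so that protein abundance cannot explain a difference.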